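When does a selective treatment stop being selective? Streptozotocin kills the insulin-producing cells of cultured mouse islets, but a modestly higher dose kills their neighbours too, by an unknown route. Anyone trusting its reputation assigns all that death to one cell type.

Likewise, MRS bacterial broth can poison bronchial cells at a dose that bile duct cells tolerate, so bacterial products tested in it get the blame. In both cases, an exposure is carried beyond its known limits, and general injury passes for something specific.

That brings me to your plan.

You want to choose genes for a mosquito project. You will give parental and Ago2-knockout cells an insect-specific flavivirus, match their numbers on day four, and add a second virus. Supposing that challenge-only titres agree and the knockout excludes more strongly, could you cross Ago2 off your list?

You too are borrowing a tolerance, and injury could pass for your effect. The first virus is your broth, and the knockout your sensitive line: without RNA interference, a harmless infection can become destructive. Failing cells support the challenger poorly, inflating exclusion. Your counts precede some of the damage, and your challenge-only controls never meet its source.

Please follow both lines with the first virus alone through harvest day, using microscopy and an MTT viability assay against each line's own mock. If the knockout fares worse, its extra suppression probably reflects damage, which could conceal a loss of true exclusion. Keep Ago2 listed until you can compare equally healthy cultures.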